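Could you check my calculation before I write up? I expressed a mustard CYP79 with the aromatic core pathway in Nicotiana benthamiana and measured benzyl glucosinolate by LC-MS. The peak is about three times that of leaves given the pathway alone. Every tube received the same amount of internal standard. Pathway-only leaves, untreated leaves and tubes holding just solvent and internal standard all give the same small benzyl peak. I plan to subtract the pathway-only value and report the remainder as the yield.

Go ahead and subtract. That would be risky if the leaves made the background, because an active CYP79 can suppress host production and you would then remove signal that belongs to the enzyme. Your peak, however, is just as large in tubes containing no leaf. It enters during the analysis, perhaps with the internal standard, where the enzyme cannot affect it.

Take the mean control amount per tube from each sample, divide by fresh weight, and carry through the uncertainty of both. Report this as the yield with the aromatic pathway.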